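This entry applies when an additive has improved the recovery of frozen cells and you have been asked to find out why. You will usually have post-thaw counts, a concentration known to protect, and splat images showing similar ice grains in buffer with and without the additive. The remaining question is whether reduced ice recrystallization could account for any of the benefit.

Grain size reflects the whole mixture being frozen, and an additive that does nothing in buffer may inhibit recrystallization among cells. Cell-free images therefore cannot exclude the mechanism.

1. Set up buffer, additive alone, cells alone, and additive plus cells. You need cells alone to avoid crediting the additive with simple obstruction by cells.
2. Wash the cells to remove carried-over medium. Use the protective dose and equal cell densities, covering your freezing density and values on either side, because activity at one density may not hold at another.
3. Splat 6 μL from about 1.5 m onto a −78 °C slide. Hold it at −8 °C for 20 minutes so that grains can grow.
4. Record G, the mean size of the ten largest grains per field. Run at least three independent replicates to estimate scatter.
5. Compare G(additive + cells)/G(cells) with G(additive)/G(buffer). A first ratio clearly below both one and the second indicates inhibition that depends on cells.
6. Describe any such inhibition as a possible contributor to protection. The effect has little evidence behind it, and a causal link to recovery is unproven.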